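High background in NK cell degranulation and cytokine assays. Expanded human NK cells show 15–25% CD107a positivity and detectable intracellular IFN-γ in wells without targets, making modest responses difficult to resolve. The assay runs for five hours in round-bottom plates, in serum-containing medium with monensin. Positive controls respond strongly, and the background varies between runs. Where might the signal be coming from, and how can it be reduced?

Most likely the cells are still activated from expansion. Recent feeder stimulation and high IL-2 or IL-15 raise both readouts, and differences in time since feeding would explain the variation. Assay at a fixed point, at least a week after the last feeders, and wash and rest the cells overnight in about 10 to 20 IU/mL IL-2. Leave cytokines out of the assay itself.

Next, consider contact in crowded round-bottom wells, either between NK cells or with surviving feeders. Confirm by flow that the feeders are gone, and drop to about 50,000 NK cells per well.

Staining artifacts can add to this, since dying cells bind antibody and live ones take up anti-CD107a over five hours. Titrate the antibody, gate on live singlets, and remove dead cells beforehand if viability is poor.

To separate these, run one plate comparing rested and unrested cells at two densities, with and without K562. Include an isotype control present throughout, and a second serum lot if yours has changed between runs. Improvement with rest points to activation, improvement with dilution to contact, and a bright isotype to nonspecific uptake.

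Aim for background around 5%, choosing the condition that best preserves the target response. If it stays high, read CD107a at two to three hours and IFN-γ separately, subtracting matched no-target triplicates.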